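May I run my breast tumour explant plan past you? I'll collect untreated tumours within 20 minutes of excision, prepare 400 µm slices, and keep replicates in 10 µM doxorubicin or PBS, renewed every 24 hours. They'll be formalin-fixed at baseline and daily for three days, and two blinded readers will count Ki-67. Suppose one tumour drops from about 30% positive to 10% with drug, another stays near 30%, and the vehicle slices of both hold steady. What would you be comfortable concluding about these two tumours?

I'd be comfortable saying that the first tumour shows a clear antiproliferative response to doxorubicin in culture, and that the second shows no Ki-67 response under the same conditions. Assuming the replicate slices agree, I'd treat that as a real difference between the two tumours.

The steady vehicle slices do a lot of the work. If slicing or three days in culture were running the tissue down, Ki-67 should fall there too. It holds in both tumours, so the drop belongs to the drug. Both also start near 30%, so the second had just as much room to fall. And going from 30% to 10% is a two-thirds reduction, well beyond the disagreement I'd expect between two blinded readers counting a reasonable number of tumour cells.

I do ask myself whether the second tumour could simply have seen less drug, since doxorubicin binds tissue avidly and moves through it slowly. For that to explain a flat result, though, most of the scored cells would have to stay under-exposed for the whole three days. In a 400 µm slice, no cell is more than about 200 µm from a cut face. Steep doxorubicin gradients matter most after brief exposure, whereas you're bathing the tissue continuously and renewing the supply daily. Your 10 µM is also roughly ten or more times what usually inhibits sensitive breast cancer cells, so the centre could lag considerably and still receive an active dose. Even in a dense tumour, the outer layers would be heavily exposed and should pull the count down if they responded like the first. So I don't think penetration explains this difference.

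I'd go ahead as planned, and report each tumour's Ki-67 against its own time-matched vehicle, describing the first as an ex vivo Ki-67 responder and the second as a non-responder at 10 µM over 72 hours.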